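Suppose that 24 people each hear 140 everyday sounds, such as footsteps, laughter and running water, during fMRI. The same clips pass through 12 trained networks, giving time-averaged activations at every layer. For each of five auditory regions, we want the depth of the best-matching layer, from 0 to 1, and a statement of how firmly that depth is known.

Write each measured depth as a metric-specific value plus listener noise. Averaging shrinks only the noise, and bootstrapping measures only the noise. In human auditory cortex, the metric matters: group-average depths replicate closely under regression or representational similarity analysis, yet agree only weakly between them.

So compute both. Across the 60 network-region pairs, correlate depths between listener halves within each metric, then between metrics. Agreement well below both reliabilities shows method dependence. Assert only what both support, which may be simply that non-primary regions lie deeper than primary cortex.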